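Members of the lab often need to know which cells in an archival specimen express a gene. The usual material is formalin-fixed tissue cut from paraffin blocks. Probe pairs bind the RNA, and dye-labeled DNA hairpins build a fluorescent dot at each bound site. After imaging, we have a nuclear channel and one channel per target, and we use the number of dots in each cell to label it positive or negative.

Treat both hairpin concentration and time as adjustable in this hybridization chain reaction.

1. Plan on 12 to 16 hours of amplification. Paraffin sections are autofluorescent, so brief reactions can leave real dots too faint.
2. Begin with 6 nM of each hairpin. The customary 60 nM can add false dots overnight, probably through sticking or polymerization without an initiator.
3. Calculate stock volume as final concentration × final volume ÷ stock concentration. A 500 µL batch takes 1 µL of each 3 µM stock, which is enough to pipette accurately.
4. Fold each hairpin in its own tube to prevent premature pairing, using 90 seconds at 95 °C and 30 minutes at room temperature in darkness.
5. Mix in amplification buffer and apply 100 µL per equilibrated slide. Coverslip to limit drying, and leave overnight at room temperature, protected from light.
6. Verify the dose, since it rests on one laboratory's experience. Try 6, 20 and 60 nM with and without probes, and keep the lowest that retains known positives.
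7. Use the counts for classification, because 6 nM has not been validated for absolute molecule numbers.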